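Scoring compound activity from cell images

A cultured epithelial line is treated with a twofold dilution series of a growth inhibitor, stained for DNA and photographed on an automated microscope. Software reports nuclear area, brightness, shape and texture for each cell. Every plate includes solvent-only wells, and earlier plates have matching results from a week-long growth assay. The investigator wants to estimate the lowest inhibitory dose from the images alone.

Each well contains cells that met the compound in different physiological states. Near the inhibitory dose, some may arrest with large, diffuse nuclei, others may develop small, condensed nuclei, and others may look normal. If equal numbers move equally far in opposite directions, the well average matches the control, however many respond. A linear classifier applied to single cells also struggles, since normal cells lie between the affected groups. The remedy is to recognise each affected cell before combining results.

1. Put the features on comparable scales, using training data only. For every cell, including untreated ones, calculate d = x − c, where x is its feature vector and c is the mean of solvent-treated cells of the same line on the same plate.

2. Run principal component analysis on these differences and draw histograms of the leading scores. Look for treated cells on both sides of the controls. Check the images for segmentation errors, but retain real cells in both tails.

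3. Label solvent-treated cells "no effect" and cells at known inhibitory doses "effect", accepting that some of the latter look normal. Save lower doses and any insensitive lines for testing.

4. Fit a support vector machine to the full difference vectors with the kernel K(d,d′) = exp(−γ‖d−d′‖²). Its curved boundary can enclose the normal cells. Tune γ and the cost within training folds.

5. Classify every cell in a new well and take the majority verdict. Subsample treated and control cells to find how many give a stable answer.

6. Report the dose at which the majority becomes "effect". Votes just below it may vary between repeats.

Agreement between this dose and growth inhibition is not established for imaging. Check it on whole days left out of training, confirm that insensitive lines vote "no effect", and score well averages on the same folds. Averages may be adequate where one response dominates.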